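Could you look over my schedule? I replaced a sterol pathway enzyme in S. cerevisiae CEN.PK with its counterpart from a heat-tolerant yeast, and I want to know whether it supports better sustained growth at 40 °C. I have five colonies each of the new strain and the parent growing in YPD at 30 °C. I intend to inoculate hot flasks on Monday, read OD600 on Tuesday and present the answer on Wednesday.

Move the presentation back a week, because a real advantage may not show during the first day or two out of 30 °C. Start all ten lineages at OD600 0.1 at 40 °C. Every 24 hours, record their densities and reset each to 0.1 in fresh YPD. Complete seven passages even if the early readings match, and add more if either strain has yet to settle. Once growth is steady, average the last three 24-hour densities within each lineage and compare the two sets of five by a two-sided Welch's t-test.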